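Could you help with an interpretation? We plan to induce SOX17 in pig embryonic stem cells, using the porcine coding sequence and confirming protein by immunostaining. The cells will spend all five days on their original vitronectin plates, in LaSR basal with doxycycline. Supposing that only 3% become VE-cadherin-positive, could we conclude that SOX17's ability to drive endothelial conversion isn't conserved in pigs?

You would be inferring what a factor cannot do from its behaviour in a single environment. Any such readout reflects both the factor and its surroundings, so a small number can't tell you which was limiting.

Here the surroundings are an unpassaged culture in one base medium, and human SOX17 can score just as poorly there on day 5, after three days of induction. Yet with sparse replating on day 2, the same three-day induction can make over 40% of human cells VE-cadherin-positive, without added growth factor. Nobody knows why, and the evidence comes mainly from one line. Pig cells may differ, but you risk reporting a species difference that is really a handling effect.

Test both passaging and base medium before calling the factor inactive. Lift some wells with Accutase on day 2 and reseed near 18,000 cells/cm² on laminin-511 fragment, keeping doxycycline and adding 5 µM Y-27632. Run these beside untouched wells in LaSR basal, mTeSR and plain DMEM/F12, since medium alone can shift human ETV2 conversion about threefold. Include a human SOX17 line for comparison, and set the pig factor aside only if it stays low across media, densities and induction lengths while its protein is present.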